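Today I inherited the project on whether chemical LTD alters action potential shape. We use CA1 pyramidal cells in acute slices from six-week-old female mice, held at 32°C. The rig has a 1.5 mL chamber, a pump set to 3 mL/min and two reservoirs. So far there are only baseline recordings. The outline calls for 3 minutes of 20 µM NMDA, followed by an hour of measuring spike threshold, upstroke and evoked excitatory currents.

With two reservoirs, only dilution would end the stimulus. The fraction left in a well-mixed bath is exp(−flow × time/volume), so I need 1.5 minutes for 95% exchange, and probably longer inside the slice. Depolarization meanwhile relieves magnesium block, letting the remaining NMDA drive more current. Some cells may never recover, and excluding them could leave me studying only resistant ones. I need a third line carrying APV to shut the receptors off.

1. I will make carbogenated ACSF containing, in mM, 125 NaCl, 25 NaHCO₃, 1.25 NaH₂PO₄, 3 KCl, 25 glucose, 2 CaCl₂, 1.3 MgCl₂ and 1 sodium ascorbate.
2. I will prime the lines and match their delays, so that APV enters just as NMDA delivery ends.
3. After the baseline, I will apply 20 µM NMDA for 3 minutes.
4. I will switch at once to 100 µM APV in ACSF for 5 minutes. This handover matters most.
5. I will run ACSF for the rest of the hour, remembering that NMDA receptor responses stay obscured until APV clears.

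My time-matched controls will get just the APV step. Threshold can rise and the upstroke can slow without any NMDA, so I must compare changes between groups. For specificity, separate slices will have APV throughout induction, which should prevent LTD.

I expect about four minutes of firing, followed by a lasting return to near the original resting potential. APV alone should not shift that potential. Evoked currents should end up around 30% smaller, with little decline in controls. Even recovered cells may fire less during long steps.

The separate benefits of APV, ascorbate and magnesium have not been measured, so I will start with pilots and count failures to repolarize in every group. Persistent failures will send me to check APV's actual arrival time. If LTD is missing, I will look for early arrival or carryover.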